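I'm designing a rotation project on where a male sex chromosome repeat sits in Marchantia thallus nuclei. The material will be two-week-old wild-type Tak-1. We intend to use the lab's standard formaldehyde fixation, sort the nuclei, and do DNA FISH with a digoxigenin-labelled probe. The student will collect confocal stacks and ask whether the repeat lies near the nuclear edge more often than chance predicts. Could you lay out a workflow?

Your standard preparation suits this project. Fixation becomes a problem for this repeat in plants lacking NMCP, where routine formaldehyde leaves the nuclei blank. A comparison involving that mutant needs 0.1% for both genotypes. All your plants are wild-type Tak-1, in which routine fixation gives a detectable signal and the same peripheral preference as 0.1%.

1. Harvest thalli from independently grown plates and fix them at your standard concentration. Hold time and temperature constant so that batches are comparable.
2. Rinse the tissue, chop it in cold nuclear isolation buffer and filter out debris. Stain and sort the nuclei, then attach them to slides.
3. Apply your usual pretreatments, denature the probe and nuclear DNA, and hybridize. Take one slide through without probe to show the background from the specimen and antibodies.
4. Wash, detect the digoxigenin with your usual antibodies, and counterstain with DAPI.
5. Collect stacks spanning whole nuclei, with constant settings and no saturated pixels. Select nuclei by their intact DAPI outlines before looking at the probe channel, so that attractive spots do not bias the selection.
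6. Record the fraction of intact nuclei with signal. For each labelled nucleus, measure the shortest distance from the centre of the signal to the nuclear boundary.
7. Define the peripheral zone in advance, for example as the outer shell holding one third of the nuclear volume. A randomly placed point would fall there one third of the time. Shells of equal thickness hold unequal volumes, so they would need different expectations.
8. Compare the observed peripheral fraction with that expectation in each independent harvest, and show the variation among harvests.

The student should expect a compact signal that favours the edge, although it will not be there in every nucleus. There is no need to add a fixation series, so start the project with the protocol you already use.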